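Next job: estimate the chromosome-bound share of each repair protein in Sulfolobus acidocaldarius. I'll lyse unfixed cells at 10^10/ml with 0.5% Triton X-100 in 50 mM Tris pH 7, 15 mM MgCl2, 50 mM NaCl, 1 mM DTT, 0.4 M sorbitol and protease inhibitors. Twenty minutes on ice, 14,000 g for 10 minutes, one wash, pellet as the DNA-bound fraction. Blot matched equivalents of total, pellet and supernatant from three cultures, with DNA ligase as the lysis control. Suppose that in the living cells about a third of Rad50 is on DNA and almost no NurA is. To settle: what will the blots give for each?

Let's draw the pellet and list what lands in it: chromosome, S-layer remnants, unbroken cells and any aggregates. Matched equivalents take care of loading, and each protein is compared with its own total, so antibody sensitivity cancels. Soluble ligase tells us that lysis and washing worked. It can't tell us that Rad50 or NurA stays soluble, because aggregation is specific to each protein and wouldn't cancel.

How large could that error be? To make NurA look like Rad50, about a third of it would have to sediment without DNA. These are thermostable, non-membrane proteins at native abundance, kept cold at neutral pH with reductant and a mild detergent. We have no heating step or overexpression to encourage aggregation. Even a Rad50–Mre11 complex is far too small to pellet in ten minutes at 14,000 g, and the wash removes most trapped supernatant. A background of a few percent is plausible, but tens of percent would need a cause that we don't see here.

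We should also compare our lysate with the living cell, since unfixed proteins can leave or join DNA after lysis. Modest salt and 15 mM magnesium favour compact chromatin and the retention of existing complexes, while the cold should slow enzymatic turnover. Lysis dilutes free protein, which works against much new NurA binding. We could lose some loosely held Rad50 in the wash, so the figure is approximate, but nothing here points to wholesale release.

We therefore expect roughly a third of Rad50 in the pellet, perhaps a little less, and about two thirds in the supernatant. NurA should be almost entirely in the supernatant, like ligase, with at most a faint pellet band. The plan is reasonable for that estimate, and a nuclease-treated aliquot would confirm the assignment by releasing the pelleted Rad50.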